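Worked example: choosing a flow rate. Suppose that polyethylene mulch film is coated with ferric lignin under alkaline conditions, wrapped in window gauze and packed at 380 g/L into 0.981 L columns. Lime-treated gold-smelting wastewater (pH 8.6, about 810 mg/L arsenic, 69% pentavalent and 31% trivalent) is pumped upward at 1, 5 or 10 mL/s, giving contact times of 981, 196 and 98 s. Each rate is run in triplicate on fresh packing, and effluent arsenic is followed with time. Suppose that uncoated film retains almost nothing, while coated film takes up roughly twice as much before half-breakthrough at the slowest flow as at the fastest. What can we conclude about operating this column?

Your comparison mainly tests how quickly arsenic reaches and binds the iron sites. If the bed were near equilibrium at every flow, uptake by half-breakthrough would be similar, since the feed and the roughly 373 g of packing are the same. A twofold difference suggests that at high flow, arsenic leaves before it can use much of the coating. Your contact times are empty-bed values, so actual residence is shorter, but the tenfold ratio holds.

One possible complication is that, at about 11 mM arsenic, protons released during binding could acidify the bed. To undermine the comparison, that shift would have to be large and differ between flows. However, arsenate at pH 8.6 binds mainly by displacing surface water and hydroxide, which tends to raise pH, while neutral arsenite binds with little net proton release. Even a fall of one or two units would generally favour arsenate uptake and change arsenite uptake only modestly, so acidification is unlikely to spoil the run.

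Lime-treated water could also carry calcium arsenate particles that settle or are strained out more readily at low flow. That would have to account for about half the slow column's uptake to explain the difference. The uncoated film retains almost nothing, which argues strongly against simple filtration on that scale.

You can conclude that the coating is responsible for removal and that longer contact uses it more fully. Choose 1 mL/s over 10 mL/s if uptake per charge of packing is the priority, accepting a throughput of 3.6 rather than 36 L/h. To treat more water, add bed volume or parallel columns to keep about 16 minutes of empty-bed contact. Half-breakthrough corresponds to about 405 mg/L in the effluent, so set the actual changeover point from your treatment target on the measured curves.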